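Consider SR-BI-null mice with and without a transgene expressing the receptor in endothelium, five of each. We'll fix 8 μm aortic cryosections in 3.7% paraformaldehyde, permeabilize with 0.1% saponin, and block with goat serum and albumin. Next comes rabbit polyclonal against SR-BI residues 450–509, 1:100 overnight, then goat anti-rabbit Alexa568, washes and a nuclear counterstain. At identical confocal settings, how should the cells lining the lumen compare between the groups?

If this comparison misled you despite clean-looking controls, the first place I'd look is the signal at the luminal edge. Aortic endothelium is very thin and lies against the autofluorescent internal elastic lamina, and a polyclonal can bind unrelated proteins, which a secondary-only control would miss. However, your null animals receive the same primary antibody and have the same elastin, so they reveal both backgrounds. To create a false positive, that background would have to be consistently stronger in the transgenics. Lesions could change it locally, but are unlikely to produce a continuous luminal rim in just one group.

The step that the null control can't check is whether the endothelium survived dissection and sectioning. A stripped transgenic aorta would look convincingly negative. Loss would have to be extensive across five animals to erase the difference, though, whereas handling damage is usually patchy. Your counterstain should show flattened nuclei on the luminal side of the lamina, and CD31 on an adjacent section would settle any doubtful case.

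I also considered access to the epitope, since residues 450–509 include the cytoplasmic C-terminal tail and saponin permeabilization is reversible. Here, freezing and cutting at 8 μm already open many cells, and saponin plus an overnight incubation should give adequate access. A full-length receptor transgene supplies that tail, so the antibody suits the purpose.

You should see a distinct, thin band of Alexa568 staining in the cells lining the lumen of the transgenic mice, and only background in the corresponding cells of the nulls. Wavy elastic laminae may glow similarly in both groups. The additional luminal signal can reasonably be read as transgene-derived SR-BI, although these cells are generally too thin for ordinary confocal imaging to assign it confidently to the apical or basal membrane.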